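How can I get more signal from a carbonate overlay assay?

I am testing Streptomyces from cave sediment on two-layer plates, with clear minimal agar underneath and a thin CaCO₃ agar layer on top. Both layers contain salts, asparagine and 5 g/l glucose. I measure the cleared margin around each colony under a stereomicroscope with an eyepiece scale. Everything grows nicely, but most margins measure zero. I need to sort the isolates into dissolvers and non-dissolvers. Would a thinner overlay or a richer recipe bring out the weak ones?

First take the glucose out of both layers. It diffuses through agar, so removing it from the overlay alone will not do.

Sugar looks helpful because organic acids dissolve carbonate, and it can indeed promote clearing on dilute nutrient agar. On a minimal base like yours, it can shut clearing down in cave Streptomyces, possibly in most of the capable strains. Healthy colonies do not rule this out, and a thinner overlay cannot reveal dissolution that is not happening.

Here is how I would repeat the assay.

1. Mix a sugar-free base containing, in each litre, 10 g agar, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O and 0.01 g FeSO₄·7H₂O. Use it for both layers, with 2 g/l CaCO₃ in the top one. These are your main plates.

2. Pour companions to the same depths with 5 g/l glucose throughout, because the odd strain may depend on it.

3. If you have room, also try 1:100 nutrient agar with 2.5 g/l CaCO₃ in the overlay, both with 2 g/l glucose and without. The latter is the most dispensable.

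4. Spot each isolate on every type of plate and leave them for four weeks at 28°C, along with uninoculated plates.

5. Record growth in one column and the cleared margin in another.

6. Give the proportion clearing each medium and the proportion clearing at least one, which is a lower bound. Mention that you used asparagine, since ammonium salts can cause acidification during growth.

7. For the two minimal media, tally the isolates that clear only without sugar against those that clear only with it. The effect has not been widely tested, so this is your check that it applies to your strains and your overlays.

For anything still at zero, write "no detectable dissolution" and list the media. Positive margins demonstrate an ability in culture and leave open what happens in the sediment.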